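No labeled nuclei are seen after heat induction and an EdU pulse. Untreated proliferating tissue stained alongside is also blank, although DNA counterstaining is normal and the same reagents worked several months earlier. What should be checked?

Check the click reaction first, especially the ascorbate or kit buffer additive, which oxidizes in storage. The blank untreated control points to a shared labeling or detection failure, so the heat induction isn't the explanation. Discard the reducing agent if it is yellow or brown, and replace it even if it looks fine. Make 100 mM sodium ascorbate fresh and use it at about 10 mM with 1 to 2 mM copper sulfate and 2 to 5 µM dye azide, or follow your kit's recipe. Add the reductant last and apply the mix within 15 minutes.

Next suspect degraded dye azide, or EDTA or sodium azide in the buffers. Use a new dye aliquot and plain PBS washes, permeabilize with 0.5% Triton for 20 minutes, and confirm the imaging channel with a known fluorescent sample.

The other possibility is that EdU never got incorporated. Check the dilution, dissolve the stock fully, and pulse freshly dissected tissue with 10 to 20 µM for 30 to 60 minutes.

The quickest test is to run fresh click mix on spare fixed tissue from a batch that worked. Failing that, pulse control tissue with old and new EdU and develop each with old and new detection reagents. Your blank samples can usually be washed and clicked again, so keep them.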